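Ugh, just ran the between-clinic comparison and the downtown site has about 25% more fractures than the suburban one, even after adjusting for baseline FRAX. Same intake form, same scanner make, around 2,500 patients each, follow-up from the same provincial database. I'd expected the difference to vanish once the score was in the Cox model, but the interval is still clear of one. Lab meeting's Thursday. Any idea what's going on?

My best bet is that downtown patients carry risk FRAX doesn't capture: deprivation, falls, substance use, or multiple and vertebral fractures hidden behind the same "previous fracture" tick. Adjusting for the score leaves all that in.

Before Thursday, calculate observed/expected fractures for each site, allowing for deaths and follow-up length. If downtown is high, add neighbourhood income, referral source and flags for multiple and clinical vertebral fractures, even old ones, and watch whether the site effect shrinks. Those histories alone would probably explain only part of a gap this large. If the suburb is low, check for more osteoporosis treatment there.

Also refit with age, sex and log FRAX, since a linear score can under-adjust, and exclude high-trauma fractures. If the gap survives, scan one phantom at both sites, as machines of the same make can differ. Anything left is fair to present as an unexplained site difference.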